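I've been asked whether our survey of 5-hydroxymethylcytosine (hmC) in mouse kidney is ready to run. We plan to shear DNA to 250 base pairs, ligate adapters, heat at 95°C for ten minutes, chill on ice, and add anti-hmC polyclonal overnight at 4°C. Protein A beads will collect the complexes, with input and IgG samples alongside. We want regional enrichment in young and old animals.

Everything rests on one reagent finding its target in several different surroundings. Where a detector favours some of those, the rest go uncounted. Could that happen here? In duplex DNA, an anti-hmC polyclonal can bind hmC facing methylcytosine or another hmC, yet hardly bind hmC facing unmodified cytosine. A clean methylation-only control wouldn't reveal this, and a change of partner with age could resemble a change in hmC.

But that preference needs the opposite strand to be there. We melt the fragments and chill them before adding antibody, and nearly all of a mammalian genome stays single-stranded under those conditions. An hmC's former partner can no longer affect its capture. I'll approve the protocol as written, with the input and IgG samples already planned.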